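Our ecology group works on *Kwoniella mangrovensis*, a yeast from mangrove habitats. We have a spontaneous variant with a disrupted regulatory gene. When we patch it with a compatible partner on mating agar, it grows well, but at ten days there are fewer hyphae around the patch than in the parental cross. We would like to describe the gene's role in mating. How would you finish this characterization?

I would begin by finding out when your variant starts making hyphae. In the related *Cryptococcus neoformans*, a cross that has lost a repressor can be filamenting at around 8 hours and yet have the poorer fringe days afterward. Your ten-day patches could thus reflect either an accelerated response or a weakened one.

1. Put a thin layer of your mating agar on slides.
2. Combine partners one to one, using the same totals for both crosses. Find a dilution at which interior cells are separated and the parental cross still makes hyphae.
3. Run the suspension down each tilted slide, and incubate them together in a humid chamber. Include each strain alone.
4. Inspect before the parental cross gets going, then at intervals. Your species may be much slower.
5. Score hyphae per microcolony in similarly sparse central fields, keeping edge observations separate.

A head start with more central hyphae points to a lost repressor. A lag with fewer points to a lost activator. Even in *Cryptococcus*, the evidence is limited and labs disagree, so keep patches alongside and see whether pheromone expression supports your interpretation.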